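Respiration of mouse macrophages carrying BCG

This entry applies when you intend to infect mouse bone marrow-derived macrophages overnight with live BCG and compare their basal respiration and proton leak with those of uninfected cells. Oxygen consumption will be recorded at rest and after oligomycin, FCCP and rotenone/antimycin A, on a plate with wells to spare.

1. Give each condition matched wells receiving vehicle instead of FCCP. In human macrophages heavily infected with live Mycobacterium tuberculosis, FCCP inflates the rate after rotenone/antimycin A, so subtracting it understates basal respiration and leak, even below zero. Your mouse cells may behave similarly.
2. Compare final rates on the first plate, before committing more cells. If FCCP and vehicle wells agree and end below baseline, calculate normally.
3. If FCCP wells end higher, subtract each condition's final vehicle rate from its baseline for basal respiration, and from its post-oligomycin rate for leak.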